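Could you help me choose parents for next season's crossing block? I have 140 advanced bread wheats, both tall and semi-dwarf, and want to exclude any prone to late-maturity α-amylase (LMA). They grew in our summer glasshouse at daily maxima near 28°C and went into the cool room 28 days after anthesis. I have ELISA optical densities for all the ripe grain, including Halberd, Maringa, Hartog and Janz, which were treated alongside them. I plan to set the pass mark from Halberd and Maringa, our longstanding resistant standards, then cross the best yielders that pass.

Your pass mark would rest on two tall wheats that were chilled after growing warm. Halberd and Maringa owe their resistance to altered LMA-1 alleles on chromosome 7B, and such lines can express LMA after a summer shock. Their readings would then raise the cutoff and admit susceptible parents. Settle the classification before looking at yield.

1. Use Hartog and Janz as your negatives, because they normally stay low after shock. This choice matters most. Any substitute needs phenotype records or a pilot run, since markers and transcript levels cannot identify one.
2. Check that you have replicated shocked and unshocked sets of every control, including susceptible tall and semi-dwarf lines. If not, rerun your candidates with those sets, treating shocked controls exactly like the entries. Your temperature and timing are usable, but record the actual drop.
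3. Read unshocked Halberd and Maringa as the assay baseline, and their shocked counterparts as a gauge of induction severity. Leave both out of the cutoff.
4. Confirm that shocked Hartog and Janz remain near their unshocked values and that shocked susceptible controls are clearly higher. Repeat the run if either check fails.
5. For each run, calculate the mean plus three standard deviations of log optical density from the verified, shocked negatives. This convention needs local validation. Retest tall candidates that narrowly fail, as semi-dwarf negatives may be strict.
6. Before dropping a parent that fails only in summer, grow it unshocked with 22–23°C days and 15°C nights. Warmth alone suppresses LMA in semi-dwarfs, but warmth followed by a shock can amplify it and reorder lines. The cool regime appears to reflect field behavior better.

Then rank the passing lines by yield. Laboratories differ on this summer effect, so use your paired Halberd and Maringa readings to see whether it occurs at your site.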